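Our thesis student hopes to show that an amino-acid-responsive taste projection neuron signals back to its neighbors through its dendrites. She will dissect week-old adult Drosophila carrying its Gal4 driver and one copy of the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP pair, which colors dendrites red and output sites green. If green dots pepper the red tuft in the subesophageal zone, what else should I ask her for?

Ask her for a parallel cross to flies without Gal4. This stock produces green in the adult subesophageal zone with different taste projection drivers, both when the cells have dendrites there and when they have terminals, so dots alone won't make her case.

She should stain several one-copy control brains with her experimental batch and image everything identically. If the controls reproduce the pattern, she should call it background and keep only signal clearly above their range in the same place. If they are empty, output still needs demonstrating.

For surviving dots, have her try a third-color membrane label, ideally in single-cell clones, and check that they track the branches in individual optical sections. Then she should look on those branches for tagged Bruchpilot-short, an independent release-site marker needing its own driverless control.

"What's behind the staining, and would a different explanation change the plan?" the supervisor replies.

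Stray reporter expression is likely but unproven. The plan stands regardless, because it also addresses neighboring labeled cells and marker overflow while letting real synapses through. Put the claim in the thesis only if both follow-up tests succeed.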